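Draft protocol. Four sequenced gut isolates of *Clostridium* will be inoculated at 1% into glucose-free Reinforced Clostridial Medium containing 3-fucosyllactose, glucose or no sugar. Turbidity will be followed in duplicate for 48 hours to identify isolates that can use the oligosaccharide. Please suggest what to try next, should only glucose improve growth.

Comments. The sugar varies, but its surroundings never do. Such a design cannot separate an absent capacity from one that those surroundings leave unused, and repeating it cannot either.

Here the constant is the broth. With the related sugar 2′-fucosyllactose, *C. perfringens* can appear negative in this broth but consume the substrate in yeast-Casitone medium. Nobody has established why, or whether your sugar is affected, but you risk dismissing real users despite good glucose controls.

1. Enter growth-only negatives as "undetermined".
2. Repeat in both media, each with no-sugar, glucose and uninoculated controls and a known user.
3. Check substrate disappearance by thin-layer chromatography, and measure fermentation acids.
4. Score use wherever sugar loss accompanies extra growth or acid.
5. Before trying a third medium, examine any candidate fucosidase for a secretion signal, and the genome for a fucosyllactose transporter. Pursue isolates with the enzyme and either feature.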